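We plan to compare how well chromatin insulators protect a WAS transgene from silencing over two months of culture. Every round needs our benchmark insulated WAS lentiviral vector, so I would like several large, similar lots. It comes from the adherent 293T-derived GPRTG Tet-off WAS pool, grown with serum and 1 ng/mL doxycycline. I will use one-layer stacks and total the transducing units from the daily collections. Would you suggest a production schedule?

Cumulative infectious yields from this pool in stacks are smaller and more scattered when the cells are rinsed at induction. People usually rinse for fear that residual doxycycline will hold production back, but replacing the medium induces these cells by itself.

Seed each stack at 2 × 10⁴ cells/cm² and allow 96 hours of growth in 1 ng/mL doxycycline. Then pour off the medium and go directly to doxycycline-free medium. Renew it every day, throwing away the 24-hour collection and saving those from 48 hours on. Titer each lot so that you can match doses in the silencing experiment.

If your other insulator constructs come from different lines or clones, the same benefit can't be assumed. For those, induce three stacks with a rinse and three without, follow titer and detached cells daily, and retain the rinse only where it gives the larger total by the final harvest.

Your benchmark pool already meets the conditions, so make every lot of it by draining and refilling alone.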